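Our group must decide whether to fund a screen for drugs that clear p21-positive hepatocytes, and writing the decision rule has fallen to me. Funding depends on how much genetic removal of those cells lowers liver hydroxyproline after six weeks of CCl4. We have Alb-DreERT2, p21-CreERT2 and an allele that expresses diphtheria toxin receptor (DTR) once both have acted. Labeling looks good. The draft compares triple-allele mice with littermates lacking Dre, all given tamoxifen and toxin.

Before setting a threshold, I need a fair estimate of the benefit. In the triple-allele mice, Dre leaves most hepatocytes with just one stop ahead of DTR. If it leaks, repeated toxin could create fresh fibrosis. Littermates without Dre are spared, so the draft could understate the benefit and make us abandon a useful screen.

1. I will list the cells each driver alone leaves behind one stop. Off-target killing is roughly population size × fraction recombined × probability of lethal leak. With leak unmeasured, the whole hepatocyte pool is my first suspect.
2. I will request both single-driver DTR controls and mice with both drivers but no DTR. If we can afford only one, it will be Alb-DreERT2; DTR littermates. This choice matters most.
3. Every group will get the same tamoxifen, toxin and CCl4 schedule, because the background needs both recombination and toxin to appear.
4. I will add collagen scoring by zone, which bulk hydroxyproline cannot provide. CCl4 damage is mainly pericentral, so periportal or midlobular scars confined to carriers of Dre and DTR would suggest an artifact.
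5. Before the main cohort, I will pilot the full schedule in tamoxifen-treated Alb-DreERT2; DTR mice without CCl4, with and without toxin, measuring ALT, cell death and collagen. A dark reporter cannot reassure me, since very little receptor can sensitize a cell.
6. I will choose the shortest course that depletes the target with little background. Any damage may be very mild at four weeks, but six weeks needs its own validation. If background approaches the expected benefit, we should change systems.

Support for this concern is limited and the mechanism is unproven, which is why I want the pilot. The funding rule will use the difference from the Alb-DreERT2; DTR group, with a note that this leaves the p21 driver allele and Cre activity unmatched.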